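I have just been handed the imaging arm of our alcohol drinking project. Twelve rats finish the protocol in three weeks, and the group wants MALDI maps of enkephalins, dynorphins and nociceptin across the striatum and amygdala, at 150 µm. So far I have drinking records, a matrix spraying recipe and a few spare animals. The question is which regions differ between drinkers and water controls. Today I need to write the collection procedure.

A peptide image records whatever survives between decapitation and the laser. Peptidases keep cutting while the brain cools, sit idle in the freezer, and probably start again as I thaw-mount and prepare sections. The loss is uneven, too. Enkephalins can persist in the globus pallidus while fading from the caudate-putamen, and I could mistake that for anatomy.

So snap-freezing, even at one minute, will not do. The decision that matters most is to destroy the enzyme activity with heat while the brain is fresh. That should buy about two- to sixfold in signal for many intact peptides and give me a real chance at nociceptin.

My procedure will be as follows:

1. I will have the conductive heat stabilizer at 95 °C before decapitating.
2. I will remove the brain and lay it in the sample holder, whole and unfrozen.
3. I will evacuate the holder, choose the structure-preserving program for fresh tissue, and start within one minute of decapitation. Drinkers and controls get an identical delay.
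4. I will let the cycle run for the time the instrument sets for that thickness, so that heat reaches the center.
5. I will then freeze the brain and store it at −80 °C until sectioning.
6. After imaging, I will normalize the peptide spectra to their root mean square.

Heating a brain makes me nervous about morphology, but some dorsoventral flattening, dryness and little voids are acceptable at 150 µm, and I do not expect noticeable delocalization. Much finer imaging would need its own test.

The size of the gain rests on thin evidence, and I do not know how much very cold freezing would narrow it. I will therefore split the spare animals between heating and our usual freezing. Region by region, I will divide dynorphin A(2–8) by dynorphin A(1–8). I want to see more parent and less fragment. If both simply rise together, I have only shown a change in sensitivity.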